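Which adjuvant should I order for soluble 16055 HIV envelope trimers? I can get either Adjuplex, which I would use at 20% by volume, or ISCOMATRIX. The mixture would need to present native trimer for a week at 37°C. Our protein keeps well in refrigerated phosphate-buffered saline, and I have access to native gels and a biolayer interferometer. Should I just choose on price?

**Best answer:** Neither purchase is enough, because 16055 declines fairly quickly in both at 37°C. Its good behavior in cold buffer won't warn you of that.

Incubate it warm in buffer and in each adjuvant, sampling after mixing and on days 1, 3 and 7. Follow the native-gel band and measure PGT145 (apex), VRC01 (receptor site) and F105 (open forms) by interferometry. Express the first two as percentages of their own adjuvant-free starting signals, and report F105 directly.

When binding and band fade, try cross-linking first. Give 0.5 mg/mL trimer five minutes in 5 mM glutaraldehyde at room temperature, then quench with 50 mM glycine, pH 7.5. Deplete open forms on an F105 column and finish with size exclusion.

**Reply:** Can I count on that rescuing my protein?

**Answer:** No. It holds BG505 and JRFL trimers stable for a warm week in either adjuvant, but that doesn't settle 16055, and it can cost apex binding. Repeat the series with treated and untreated protein together, and pick the preparation that retains the band and the binding you need.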